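The antibody CC1 is meant to identify oligodendrocytes, which wrap nerve fibres in insulation. In freshly injured mouse spinal cord it remains useful in white matter, but can also stain neurons in the adjacent grey matter. Nobody knows why. Counts can thus be sound in one region and inflated next door.

Brightness serves a similar purpose in mice whose neutrophils carry a fluorescent reporter. It normally distinguishes them from dimmer immune cells called monocytes, but the two overlap in an established splenic Listeria infection. Both rules lose their exclusivity when circumstances change, and only an independent label reveals it.

**Exercise**

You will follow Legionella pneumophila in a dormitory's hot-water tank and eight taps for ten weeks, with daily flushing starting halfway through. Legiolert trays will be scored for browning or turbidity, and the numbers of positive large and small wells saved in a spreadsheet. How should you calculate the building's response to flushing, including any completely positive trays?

**Solution**

The calculation assumes that one indicator means the same thing everywhere, before and after an intervention. Wherever another population shares that indicator, the target is overcounted. The tank and taps may differ as white and grey matter do, with other bacteria standing in for neurons or monocytes. One colonised tap could dominate the average and conceal a real decline.

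Legiolert false positives can saturate a single tap's trays on repeated visits although the tank's positives are real. The analysis must therefore begin while the trays still exist. Under BSL-2 containment, sample random positive wells of both sizes from each tray for species-specific PCR. If any fail, test all remaining positives and look up the most probable number again using confirmed wells. Do not multiply the original value by the confirmed fraction, because the conversion is nonlinear. Then compare periods location by location, treating confirmed saturated trays as lower bounds.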